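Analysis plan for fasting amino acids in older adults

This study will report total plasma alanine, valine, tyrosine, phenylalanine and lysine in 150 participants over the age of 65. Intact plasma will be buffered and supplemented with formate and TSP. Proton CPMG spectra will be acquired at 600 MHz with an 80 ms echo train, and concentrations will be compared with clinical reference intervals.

Uncorrected areas would understate concentrations, for lysine by up to half, because protein weakens and broadens peaks. The broadening presumably reflects fast exchange between bound and free molecules.

Full widths at half maximum will be measured in Hz against matched, well-shimmed, protein-free standards. Each metabolite's width increase, minus formate's increase to account for shim, gives its broadening. In every sample, formate-referenced concentrations will be multiplied by (0.567 × broadening + 0.9984), giving totals within about 10%.

Missing or heavily overlapped signals will require separate assays. Only corrected NMR values will be compared with the intervals.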